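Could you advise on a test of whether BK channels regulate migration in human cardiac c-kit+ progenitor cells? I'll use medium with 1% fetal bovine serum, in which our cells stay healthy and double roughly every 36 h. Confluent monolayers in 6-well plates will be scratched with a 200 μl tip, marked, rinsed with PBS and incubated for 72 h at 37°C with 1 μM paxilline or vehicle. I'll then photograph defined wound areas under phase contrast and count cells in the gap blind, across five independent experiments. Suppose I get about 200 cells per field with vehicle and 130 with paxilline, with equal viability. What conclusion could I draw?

Let's start with how a cell ends up in the gap: it either crawls there or is born there. Low serum is meant to suppress the second route, but we know these cells still double every 36 h in it. Over 72 h we have two doublings, and cells at a wound edge are released from crowding, so we can't rely on confluence to stop them.

Now let's size that up. If 50 cells enter early and divide twice, we get 200. If the same 50 enter under paxilline but their doubling time lengthens to about 52 h, we get 130, with no change in movement. That is a rough limiting case, since cells really arrive throughout the assay. With steady entry, division multiplies the count by about 2.2, so our 200 would represent roughly 90 arrivals. We would then reach 130 by approximately halving the division rate. Either slowdown is plausible, because BK channels can influence cell cycle progression, and equal viability doesn't help, since a slowly dividing cell is still alive.

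We might also wonder whether paxilline hits something else, such as the SERCA calcium pump. That generally takes higher concentrations, so at 1 μM BK block is the likelier explanation and this is a much smaller concern.

So we could conclude that paxilline reduces repopulation of the wound by about 35%, but we couldn't say how much of that, if any, is reduced migration. To find out, we would shorten the assay to about 8 h, when division can add only around 17%, and photograph the same fields at the start and end. We would measure EdU incorporation in parallel, or track individual cells by time-lapse. If paxilline still reduces movement into the gap, we have evidence that BK channels support migration.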